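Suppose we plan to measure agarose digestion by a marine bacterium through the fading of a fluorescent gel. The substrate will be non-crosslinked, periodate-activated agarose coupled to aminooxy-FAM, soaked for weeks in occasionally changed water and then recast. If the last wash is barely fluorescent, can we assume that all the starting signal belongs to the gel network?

Wash fluorescence reflects dye released, so slow release can conceal plenty. Gel fluorescence is immobile plus mobile dye. Bleaching a small spot darkens both, but only mobile dye is replaced. Therefore:

Mobile fraction = (recovered plateau − postbleach intensity) / (prebleach intensity − postbleach intensity).

Measure this in uninoculated, recast gel under medium, watching for up to two hours and confirming that a free-dye control recovers. If your sample recovers, dissolve the agarose in DMSO, precipitate with acetone, soak overnight in acetone, rinse, dry and retest. Inoculate only material whose spots stay dark.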